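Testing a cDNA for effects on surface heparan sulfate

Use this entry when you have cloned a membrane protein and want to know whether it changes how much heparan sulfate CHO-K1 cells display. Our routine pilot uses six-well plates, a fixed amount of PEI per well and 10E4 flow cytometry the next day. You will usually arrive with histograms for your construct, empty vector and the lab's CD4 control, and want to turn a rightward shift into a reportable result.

1. Repeat all three plasmids with Lipofectamine, include untreated cells, and make this your primary comparison. PEI binds heparan sulfate proteoglycans and draws them into the cell. A protein that counteracts this depletion can stain above vector and CD4 without raising resting levels, however carefully you match doses.

2. Run the same plasmids with PEI alongside them. Parallel wells keep day-to-day variation from being mistaken for a reagent effect.

3. Collect all wells together using EDTA, then stain with 10E4. Avoid trypsin, which cleaves the proteins that carry heparan sulfate.

4. Check both empty-vector samples against untreated cells before examining your construct. The PEI sample shows how much signal is lost under your conditions. The lipid sample must be unchanged, and this needs checking because cationic lipids can engage proteoglycans too. If it shifts, try electroporation or a stable inducible line.

5. Verify that both reagents put similar amounts of your protein on the surface. Otherwise, weak expression could explain a missing effect. Choose a probe that does not bind heparan sulfate, so that the two measurements stay independent.

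6. Subtract background from the medians and compute R = test / empty vector for each reagent. Calculate log(R with PEI) − log(R with lipid) for each independent repeat, and report its mean and confidence interval. This estimates how much the effect depends on delivery.

7. Interpret the shift against untreated cells. An increase with both reagents that passes the untreated level supports higher resting heparan sulfate. An increase confined to PEI that approaches that level suggests protection. Record it as PEI-dependent, although it may reflect real trafficking biology.

8. Measure internalization directly before proposing a change in endocytosis. Shedding or epitope masking could also reduce staining, and binding to proteoglycans does not prove protection. The evidence for protection is narrow and its mechanism is inferred, so your own controls must establish whether it occurs in CHO-K1 cells.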